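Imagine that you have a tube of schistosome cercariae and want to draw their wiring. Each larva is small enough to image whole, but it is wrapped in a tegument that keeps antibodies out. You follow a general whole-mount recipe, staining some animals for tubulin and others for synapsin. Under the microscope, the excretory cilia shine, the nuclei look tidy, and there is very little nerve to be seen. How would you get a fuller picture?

First, read your recipe and see whether it contains Proteinase K. If it does, you will be tempted to add more, because faint staining feels like an access problem. But the things you want to label are proteins too. Five minutes at only 2 µg/mL is often enough to silence tubulin labeling in nerves while the flame cells shine on. Synapsin staining also suffers, probably because its epitope gets digested.

So write down three things for synapsin: no protease, a two-hour fix, and twenty minutes of SDS.

At the bench, you combine equal volumes of larvae and 8% formaldehyde in artificial pond water, mixing hard. That makes 4%, and there they stay for two hours. Collect them by settling or a few seconds of spinning, and rinse with PBSTx, which is PBS containing 0.3% Triton X-100. Next come the twenty minutes in 1% SDS in PBS. Room temperature makes sense, as cold SDS falls out of solution.

The rest is familiar. You rinse in PBSTx and block for roughly two hours in that buffer with 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20. The primary goes on overnight at 4 °C. You wash for upwards of two hours, and the fluorescent secondary, diluted 1:400 to 1:500, gets a second night at 4 °C. After washing and DAPI, you should see nuclei enclosing the cephalic neuropil, longitudinal cords and commissures in the head, and a pair of cords down the tail.

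If you need more brightness, try a peroxidase secondary at 1:100 for two hours at room temperature, two hours of washing, and fluorescein tyramide at 1:50.

All this rests on how images look, and it is established only for larvae and the monoclonal against the Drosophila protein. With any new antibody, divide your sample, digest one portion, and examine each structure in turn.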